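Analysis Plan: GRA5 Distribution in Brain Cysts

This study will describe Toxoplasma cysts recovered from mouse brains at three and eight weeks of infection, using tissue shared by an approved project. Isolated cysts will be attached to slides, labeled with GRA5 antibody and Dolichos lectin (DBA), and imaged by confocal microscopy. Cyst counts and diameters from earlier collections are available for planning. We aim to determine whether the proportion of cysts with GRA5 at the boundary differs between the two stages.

The primary comparison will use briefly permeabilized cysts. In fibroblast cultures, detergent sensitivity shifts with maturation, and staining in as little as 0.01% saponin can strip GRA5 from older cysts, resembling relocation. A uniform conventional stain could therefore create a stage difference. This behavior is untested in brain cysts, so we will first pilot the following procedure at both stages.

1. We will divide each preparation into three, fix in 4% paraformaldehyde for 10 minutes, and quench with 0.1 M glycine.
2. The primary sample will receive 0.01% saponin for 10 minutes. After washout, all blocking, labeling and washing will be detergent-free.
3. The other samples will be blocked for 30 minutes at room temperature with 0.01% saponin or 0.2% Triton X-100, which will remain throughout staining. These check wall access, because the pulse leaves 1- to 3-day cultured cysts unstained by DBA and access in our material is unknown. Triton doubles as the extraction control.
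4. Inclusion will depend on transmitted-light appearance and a bradyzoite marker, regardless of DBA signal.
5. The endpoint will be boundary-positive cysts divided by imaged cysts, calculated per mouse and treatment and then compared between stages.
6. DBA-positive cysts will be masked at their widest section and measured in concentric one-pixel rings. Each channel will be background-subtracted and divided by its maximum. GRA5 peaking with DBA or slightly outside it will be reported as wall or membrane signal, since the two cannot be cleanly resolved.

Boundary loss confined to continuous-detergent samples will be classed as suspected extraction. We will consider a biological difference only if it also appears in the primary samples. Interior puncta will not count as evidence of transport, because detergent may displace protein or uncover it. Likewise, we will not infer absence from unstained matrix or bradyzoite granules.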